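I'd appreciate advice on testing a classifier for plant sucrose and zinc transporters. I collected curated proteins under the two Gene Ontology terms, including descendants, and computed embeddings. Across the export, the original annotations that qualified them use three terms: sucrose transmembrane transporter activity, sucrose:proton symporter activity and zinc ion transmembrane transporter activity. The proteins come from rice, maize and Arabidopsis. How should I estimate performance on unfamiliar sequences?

Keep close homologues together when you split the data. Otherwise, a rice protein in training can give away the answer for its maize counterpart. Cluster by sequence similarity, then allocate whole clusters to folds, with both classes represented in each.

Collecting descendants can cause a separate problem when a wrong is_a link imports an unrelated activity. The 2025-03-16 ontology, for example, counts glutamate-gated ion channels among amino acid transporters, and such a branch has to be removed regardless of annotation quality. Your proteins, though, entered through just three terms, and each explicitly describes moving the intended substrate across a membrane. The symporter carries protons as well, but sucrose does cross. There is nothing to prune, so use your classes as collected.

Fit a regularized linear classifier, doing all scaling and tuning within the training data. Report recall for each class and balanced accuracy, with the variation across folds. State your clustering threshold too, so readers know how unfamiliar the test sequences were.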